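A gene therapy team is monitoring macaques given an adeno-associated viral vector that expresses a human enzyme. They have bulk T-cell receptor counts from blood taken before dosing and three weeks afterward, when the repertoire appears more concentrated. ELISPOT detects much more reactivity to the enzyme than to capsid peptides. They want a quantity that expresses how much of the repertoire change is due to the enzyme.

Subtract the change measured by sequencing animals given a matched vector expressing no enzyme. The reason follows from how the counts arise.

Each clonotype's frequency p is its share of all sampled receptors. Large expansions therefore lower D = exp(−Σ p ln p), whether their target is enzyme, capsid or manufacturing residue. ELISPOT cannot apportion that decline, since it sees only one cytokine elicited by the peptides tested.

At equal depth, define L = log10(D_after/D_before) for each animal. With production, dose, route and schedule matched, controls have mean L = B, the background change. Treated animals have mean L = B + E, where E is the net effect of adding the enzyme. Treated animals alone give one equation with two unknowns, whereas subtracting the control mean yields E.

B can be around −1, a tenfold fall, leaving E near zero despite real antigen recognition. That magnitude rests on limited mouse lentiviral evidence, so measure it here.

Because D compresses the distribution and ignores receptor identity, also compare V/J usage and the total frequency of clones above 1%. Either may discriminate better, judged against variation between animals.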